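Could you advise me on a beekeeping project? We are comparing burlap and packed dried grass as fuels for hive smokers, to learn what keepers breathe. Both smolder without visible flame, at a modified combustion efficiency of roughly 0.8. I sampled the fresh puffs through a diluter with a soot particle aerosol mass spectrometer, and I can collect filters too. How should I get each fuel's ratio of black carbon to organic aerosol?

Base your black carbon on C₁⁺–C₄⁺ alone. With flameless fuels like yours, the laser probably chars organics, generating larger clusters that can inflate a full total about tenfold. Be sure to drop C₅⁺, the main culprit.

Divide the four ions' nitrate-equivalent sum by collection efficiency times a relative ionization efficiency calibrated on those ions. Then divide by organic aerosol from the same laser-on sampling.

This is not established for your fuels, so collect those filters. Your ratio should approximate thermal-optical elemental carbon/(1.8 × organic carbon), after correcting for adsorbed vapor.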